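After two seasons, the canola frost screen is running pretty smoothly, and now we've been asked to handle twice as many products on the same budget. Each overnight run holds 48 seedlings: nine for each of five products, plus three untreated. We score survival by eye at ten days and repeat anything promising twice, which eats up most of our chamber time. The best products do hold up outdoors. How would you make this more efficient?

I'd run ten products with four seedlings each, plus eight untreated. Every comparison currently leans on just three controls, so a chance bad night for those makes all five products look promising and sends duds into your repeats. Four against eight gives slightly better precision than nine against three, with twice the products per run.

Survival out of four is coarse, so also score each seedling blind for injury from 0 to 5, or measure green area from overhead photographs. Randomise positions, spread the controls through the chamber, and aim for about 20 to 30% untreated survival.

The main saving has to come from repeats. Advance only the top two or so per run, provided they clearly beat the controls, and pool them into confirmation runs of four products with nine seedlings each, plus twelve untreated. Drop failures after one repeat, send clear winners outdoors, and reserve the second repeat for borderline cases. Forty products would then take about six or seven nights.

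Before switching, test this on your two seasons of records. Check whether failed hits cluster on nights when the controls did badly, how often the second repeat changed a decision, and whether four randomly drawn seedlings still pick out your field winners. If too many winners drop out, use eight products with five seedlings each and eight controls.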